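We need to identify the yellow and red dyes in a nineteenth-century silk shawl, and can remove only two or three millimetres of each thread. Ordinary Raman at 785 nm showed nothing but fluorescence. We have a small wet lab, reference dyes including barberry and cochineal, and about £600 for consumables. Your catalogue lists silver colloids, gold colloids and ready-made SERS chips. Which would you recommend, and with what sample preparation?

I'd choose citrate-reduced silver colloid. It is the best-established substrate for historical dyes, works at 785 nm and needs only microlitres. Gold is more stable but usually weaker for these dyes, and chips are costly per attempt and better suited to extracts.

Practise on silk dyed with your references first, then proceed as follows.

1. Centrifuge 1 mL of colloid at about 5,000 g for 15 minutes and remove roughly 90% of the liquid to concentrate it.
2. Tease each thread into individual fibres, keeping at least half in reserve.
3. Try untreated fibres first. Add 2 µL of colloid and 0.5 µL of 0.5 M potassium nitrate to aggregate it. Berberine, from barberry, needs no mordant and often responds directly.
4. Start below 1 mW with 10 to 30 second acquisitions. Measure several silver-coated spots, both wet and as they dry.
5. If the signal is poor, as is likely with mordanted cochineal, free the dye by warming fresh fibres in 20 µL of 1:1 methanol and 2 M hydrochloric acid at 60 °C for 15 to 30 minutes. Evaporate in a fume hood, since leftover acid spoils the colloid, then redissolve in 2 µL of water and add colloid and nitrate.
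6. Compare several bands against identically treated references, because spectra vary with pH. Run undyed silk and reagent blanks too, as citrate bands can be mistaken for dye.

Some museums use hydrofluoric acid vapour for step 5, but its hazards make it unsuitable for a small lab.

Spend about a third of the budget on colloid, refrigerated and never frozen, and some on madder, lac and weld references. Shawls made after the late 1850s may also contain synthetic dyes. Before cutting, inspect the shawl briefly under UV, where bright yellow-green fluorescence suggests berberine.

If the yellow remains unidentified, send the reserve to a conservation lab for LC-MS, which handles flavonoid yellows and mixtures much better.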